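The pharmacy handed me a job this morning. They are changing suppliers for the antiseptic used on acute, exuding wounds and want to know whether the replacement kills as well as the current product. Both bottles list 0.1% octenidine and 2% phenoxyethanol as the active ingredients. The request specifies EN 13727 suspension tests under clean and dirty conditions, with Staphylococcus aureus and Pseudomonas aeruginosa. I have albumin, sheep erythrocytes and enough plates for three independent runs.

My first question is whether the standard loads could mislead me. They can with dilute hypochlorite or hypochlorous acid, probably because peptides in exudate consume chlorine more readily than albumin does. Low albumin then makes a rinse look too good, and albumin with red cells can make it look too poor. For such a product, I would put the inoculum in peptone broth and keep the albumin low.

These bottles both contain octenidine with phenoxyethanol, though. Neither relies on available chlorine, and this combination is not expected to be appreciably affected by the choice among those loads. I will run the test as requested.

The bacteria go into standard diluent. I will mix one volume with one volume of either 0.3% albumin or 3% albumin plus 3% erythrocytes, allow two minutes, and add eight volumes of product. After the labelled contact time, I will neutralize and plate, including the usual neutralizer controls. Then I will compare log reductions for each organism and condition, reporting lower bounds wherever nothing grows. I can start the cultures today.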